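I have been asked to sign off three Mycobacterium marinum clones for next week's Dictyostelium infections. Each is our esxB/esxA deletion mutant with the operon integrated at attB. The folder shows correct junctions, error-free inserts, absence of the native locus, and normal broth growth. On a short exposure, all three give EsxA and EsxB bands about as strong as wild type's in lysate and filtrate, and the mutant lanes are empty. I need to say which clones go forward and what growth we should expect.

Is there any reason to distrust the plain reading of this blot? It can mislead when a genetically correct complement gives a faint or missing EsxA band. Growth in amoebae appears to need less protein than the antibody can detect, so rejecting such a clone can mean throwing away a working control.

These clones, however, all have bands of wild-type strength in both fractions. Nothing is near the detection limit, and genotype and expression agree. I have no need for longer exposures or a lysate dilution series. I will approve all three and expect growth close to wild type.

We will run the usual infection beside wild type and the mutant, with similar starting loads, and follow fluorescence for about 72 hours at 25°C in at least three independent experiments. I will normalize each curve to its first reading and report every clone. A clone passes if it reproducibly outgrows the mutant and approaches wild type. The existing blot can go into the report as our expression data.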